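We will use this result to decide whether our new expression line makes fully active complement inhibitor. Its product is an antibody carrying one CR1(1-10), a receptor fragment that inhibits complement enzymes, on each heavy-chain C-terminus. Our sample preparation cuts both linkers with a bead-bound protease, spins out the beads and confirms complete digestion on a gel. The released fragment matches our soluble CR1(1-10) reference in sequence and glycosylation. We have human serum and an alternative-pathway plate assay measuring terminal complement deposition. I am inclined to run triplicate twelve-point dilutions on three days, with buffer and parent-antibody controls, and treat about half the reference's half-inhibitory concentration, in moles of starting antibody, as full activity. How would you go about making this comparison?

Less terminal complement on the plate means less convertase activity, and the curve's midpoint shows how much inhibitor is needed to halve deposition. Does a midpoint at half the reference concentration really correspond to full activity? That depends on what is in the well.

With intact antibody I would doubt it, because two tethered CR1 arms could bind clustered C3b together, or obstruct each other, so potency need not scale with their number. But both linkers are cut here, and the gel confirms complete digestion. Each mole of antibody therefore gives two moles of independent fragment, matching the reference in sequence and glycosylation. If the reference needs 10 nM, then 5 nM of starting antibody supplies that amount. If only half the fragments work, it takes 10 nM. The benchmark follows directly, and misfolded fragments should still show up as lost potency because cutting a linker would not be expected to repair them.

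Could something else in the digest affect complement? Free protease could, but it is bound to beads that are spun out. The antibody portion remains, but it no longer carries the inhibitor, and the parent-antibody control would reveal any effect of its own. Could fragment be lost with the beads? A soluble protein should mostly stay in the supernatant, and a small loss would slightly understate activity rather than pass a poor product.

Can the assay resolve the difference? Twelve points in triplicate should define each midpoint well. Serum activity varies between days, but that shifts sample and reference together and largely cancels in their ratio. Three days should distinguish a ratio near one half from a ratio near one.

I would make the comparison just as proposed, running digest and reference side by side and taking the ratio of fitted midpoints each day. I am confident that about one half, in moles of starting antibody, is the right mark for the line producing fully active CR1 domains.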